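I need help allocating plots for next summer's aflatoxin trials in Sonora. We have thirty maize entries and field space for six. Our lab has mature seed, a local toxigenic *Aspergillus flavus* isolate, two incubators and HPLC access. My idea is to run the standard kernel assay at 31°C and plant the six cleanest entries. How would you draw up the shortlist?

Set your second incubator to 35°C and let the toxin results from it decide. Sonoran summers are hot, and an entry that is clean at 31°C can reach a susceptible landrace's aflatoxin level just four degrees higher. We can say that firmly only of one Tabloncillo accession facing one isolate, but you have no grounds to assume your entries are exempt.

First, sort out sound, living kernels of all thirty entries and a susceptible check. I would use a susceptible landrace, since an entry that has lost its resistance may still beat a susceptible commercial hybrid.

Next, adjust the grain to 25% moisture and apply your isolate at roughly 350,000 spores per gram. Prepare six 10 g flasks per entry, placing three at 31°C and three at 35°C for five days. With the check, that makes 186 flasks. If you need several batches, put both temperatures and the check in each.

Then quantify aflatoxin B1 in every flask. Don't save HPLC time by judging on spores, which can remain scarce even when toxin has multiplied many times over. Tabulate each entry's two means beside those of the check.

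Before planting, give the leading entries a separate run at 31°C, comparing whole kernels with kernels nicked over the embryo, about 1 mm deep and 2 mm long. The nick leaves seed viable but can remove a resistant landrace's entire advantage. Record that as a weakness to watch, because its bearing on real insect injury is unsettled.

Your field trials are still needed, as a constant 35°C in flasks has yet to be shown to predict performance through hot days and cooler nights. Pass over entries whose toxin rises steeply from their 31°C value toward the check's. Give the plots to the best six, or fewer, that remain low in intact kernels at 35°C while the check remains high.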